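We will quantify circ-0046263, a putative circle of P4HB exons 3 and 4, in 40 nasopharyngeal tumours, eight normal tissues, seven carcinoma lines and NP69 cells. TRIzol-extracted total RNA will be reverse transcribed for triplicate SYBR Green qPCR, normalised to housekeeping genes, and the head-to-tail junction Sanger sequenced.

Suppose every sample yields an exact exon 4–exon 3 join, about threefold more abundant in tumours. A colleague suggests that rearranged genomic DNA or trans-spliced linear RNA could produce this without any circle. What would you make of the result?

The obvious reading is that P4HB exons 3 and 4 are back-spliced into a circle that is about threefold more abundant in tumours. Junction PCR does not itself show a closed molecule, so the question is whether either alternative plausibly fits this pattern.

A genomic duplication would almost always break within introns, so contaminating DNA would not give an exact exon-to-exon join. Its spliced transcript could, but the duplication would have to occur in all 40 tumours, all eight normal tissues and every cell line, which is very unlikely. Trans-splicing between two P4HB transcripts could also give the exact sequence. However, it is rare in human cells, whereas back-splicing of internal exons is common, and it would have to supply much of the signal to change the comparison. Nothing here suggests that it does. RNase R resistance, alongside linear P4HB, would document circularity directly and would be expected to agree.

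The straightforward reading holds: this is very probably circ-0046263, raised about threefold in the tumours.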